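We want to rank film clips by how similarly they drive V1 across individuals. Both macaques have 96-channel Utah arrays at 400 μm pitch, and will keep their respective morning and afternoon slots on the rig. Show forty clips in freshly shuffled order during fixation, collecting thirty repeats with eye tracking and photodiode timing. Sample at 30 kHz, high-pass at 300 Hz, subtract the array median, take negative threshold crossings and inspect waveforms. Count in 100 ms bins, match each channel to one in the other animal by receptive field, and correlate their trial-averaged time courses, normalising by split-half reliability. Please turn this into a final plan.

I could lose shared visual signal by subtracting the array median, but the distances argue against it. Spikes are detectable over roughly 100 μm, well short of the 400 μm pitch. Even at 100 crossings per second, millisecond events occupy only about a tenth of the channels at once. After high-pass filtering, the median should therefore contain mostly common noise, and waveform inspection covers the remaining artefacts.

Timing also looks comfortable. Latency differences between animals of 10 or 20 ms are small against 100 ms bins, and the photodiode removes display delays. Fixation errors of a few tenths of a degree are closer to V1 receptive field sizes and could weaken agreement for finely textured clips, but trial-to-trial jitter largely averages down, and eye tracking identifies breaks. Morning and afternoon slots are tied to animal, yet I am comparing clips within the same pair. Correlation ignores an overall gain difference, and shuffling spreads waning motivation across clips.

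Dividing by reliability would be risky if it approached zero. A channel firing at 50 per second gives five counts per bin, with a standard error near 0.4 or 0.5 after thirty repeats. Film-driven fluctuations of even one or two counts then imply reliability around 0.8 or better, so I expect a stable correction on responsive channels. Matching depends on overlapping visual coverage, which the receptive field maps will show directly. Paired sites may still prefer different orientations, so clips with strong cuts or contrast changes may rank highest, but that is a real part of driving two cortices alike.

I will go ahead as specified, keeping the slots, the thirty shuffled repeats and the processing chain. For each clip, I will correlate the matched channels' mean time courses, normalise by their split-half reliabilities and average across pairs, giving a ranking for these two animals over the visual field their arrays share.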